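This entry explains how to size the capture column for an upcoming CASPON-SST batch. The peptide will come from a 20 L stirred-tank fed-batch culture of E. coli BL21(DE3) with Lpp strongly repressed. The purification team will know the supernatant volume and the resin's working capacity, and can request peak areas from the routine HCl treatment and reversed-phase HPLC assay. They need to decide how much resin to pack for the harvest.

1. Base the load on SDS-PAGE of untreated supernatant. For these cultures, the routine assay often misses nearly all the extracellular peptide, so it could leave you with far too little resin.
2. Pellet the cells and reserve supernatant without acid or filtration, which avoids losses during preparation.
3. Heat it in SDS sample buffer. Run several dilutions on a 10–20% Tricine gel with a series of purified peptide standards to calibrate band intensity.
4. Include same-age knockdown supernatant without product induction, because host proteins may comigrate. If a strong band appears at the product's position, confirm your band's identity first.
5. Stain with Coomassie and read only the intact band, within the linear range, so that fragments and saturation do not distort the estimate.
6. Divide band micrograms by microliters of original supernatant loaded to obtain g/L. Substitute HPLC values only once they match gels of real reactor samples, since a good spike peak only shows that the instrument works.
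7. Multiply the gel titer by supernatant volume, divide by working capacity in grams per liter of resin, and pack that volume plus your usual margin.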